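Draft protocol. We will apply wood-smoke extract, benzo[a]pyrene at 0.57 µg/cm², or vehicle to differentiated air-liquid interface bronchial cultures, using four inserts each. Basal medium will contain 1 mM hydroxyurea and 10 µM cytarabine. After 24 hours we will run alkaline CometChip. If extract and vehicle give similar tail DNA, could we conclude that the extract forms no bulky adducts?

Comments. Your sole baseline receives a substantial intervention. When that raises the readout, real effects get crowded out, much as a "neutral" video can make control volunteers feel detached and obscure a procedure meant to induce detachment. Here the repair inhibitors could mask the extract, so a null result wouldn't clear it.

Although monolayers tolerate these concentrations, differentiated cultures show increased control damage. Revise as follows.

1. Titrate downward around 0.25 mM hydroxyurea and 2.5 µM cytarabine, including zero.
2. Choose a noncytotoxic pair that reveals your benzo[a]pyrene dose, with controls around 20% tail DNA.
3. Test the extract with and without that pair, comparing each arm with its own vehicle.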